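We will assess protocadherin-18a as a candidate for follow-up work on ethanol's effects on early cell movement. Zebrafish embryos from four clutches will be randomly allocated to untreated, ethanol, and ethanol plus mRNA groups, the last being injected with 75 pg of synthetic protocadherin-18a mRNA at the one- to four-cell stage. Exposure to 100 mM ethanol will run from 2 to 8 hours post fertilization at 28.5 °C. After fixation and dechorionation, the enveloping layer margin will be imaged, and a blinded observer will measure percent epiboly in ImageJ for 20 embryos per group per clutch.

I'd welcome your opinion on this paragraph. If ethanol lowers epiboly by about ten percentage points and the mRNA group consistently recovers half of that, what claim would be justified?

Your timing and measurement range fit the question. Untreated embryos should be near 75% epiboly at 8 hours, so you would be comparing roughly 75%, 65% and 70%, all well short of closure. On an embryo about 700 µm across, five points is roughly 35 µm, which is easily resolved in lateral views. It also represents roughly half an hour of development, so differences of a few minutes in fixation would not explain it. The mRNA has hours to be translated and should last through gastrulation.

I considered the fact that only the rescue group is injected. A nanolitre or so is under 1% of the embryo's volume, and ethanol already crosses the chorion quickly relative to a six-hour exposure, so neither dilution nor the puncture should offer protection. Injection damage and nonspecific RNA effects usually slow epiboly, which would tend to hide a rescue. They are unlikely to produce a consistent five-point gain.

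The dose matters more for interpretation. For a transcript of roughly 3 to 4 kb, 75 pg is around 40 million copies, or thousands per cell by early gastrulation, probably well above the endogenous level. Extra protocadherin could therefore compensate through adhesion even if ethanol acts elsewhere. Likewise, recovering half the deficit does not mean that this gene accounts for half of ethanol's effect. This limits the mechanistic claim, but it does not weaken the case for choosing a candidate.

You would be justified in saying that injecting protocadherin-18a mRNA partially rescues the ethanol-induced epiboly delay, by about five of ten percentage points at the enveloping layer margin, and that the gene merits follow-up. The paragraph is sound for that purpose. To go on and argue that ethanol acts by reducing protocadherin-18a, you would need endogenous expression measurements, a control mRNA, and an mRNA group without ethanol.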